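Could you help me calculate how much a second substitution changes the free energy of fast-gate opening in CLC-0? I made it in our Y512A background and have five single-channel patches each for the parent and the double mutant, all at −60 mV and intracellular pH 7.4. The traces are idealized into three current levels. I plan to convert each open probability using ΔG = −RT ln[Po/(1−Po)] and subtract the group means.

Clean the event lists first. Y512A still closes its slow gate frequently, lowering apparent Po, so altered inactivation could masquerade as altered fast-gate energy. Deleting visible gaps misses slow closures under 200 ms.

For each patch, plot the number of zero-current events outlasting each duration semilogarithmically, and fit the initial straight portion for its time constant, τ₀. Remove every zero-current event exceeding 5τ₀, about 50 ms for the parent, including its share of total time. From the remaining level times, calculate Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂), then ΔG. Confirm that the difference survives cutoffs from 4τ₀ to 10τ₀.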